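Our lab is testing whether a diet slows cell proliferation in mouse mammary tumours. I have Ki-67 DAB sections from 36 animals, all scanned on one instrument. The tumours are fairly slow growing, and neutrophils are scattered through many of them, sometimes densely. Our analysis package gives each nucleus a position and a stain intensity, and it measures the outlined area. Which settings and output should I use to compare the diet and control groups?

Sort the nuclei by staining strength and, if your neutrophils are tinted brown, compare intensely stained nuclei per mm² of tumour. Granulocytes can carry weak nonspecific DAB, which a simple positive/negative setting treats as proliferation. A diet that merely reduced inflammation could then seem to slow the tumour, whether you used percentages or total positive density.

With group labels hidden, open the most neutrophil-rich sections and measure mean DAB in the nuclear centres. On a scale where 0 is darkest and 255 is unstained, try below 70 as the intense class. Alter it until neutrophils are left out and unmistakably labelled tumour nuclei are kept. Apply that setting to every mouse and divide each count by tumour area.

Retain the lighter classes and overall percentage, as some dividing tumour cells stain modestly. Repeat the comparison without tumours whose inflammatory cells exceed a tenth of their tumour cells.

This advice is borrowed from canine mast cell tumours and is not proven to isolate tumour cells, so check it with manual counts and ideally a tumour-marker double stain. If your neutrophils are clean blue, they will dilute the percentage instead, and the intensity restriction gains you less.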